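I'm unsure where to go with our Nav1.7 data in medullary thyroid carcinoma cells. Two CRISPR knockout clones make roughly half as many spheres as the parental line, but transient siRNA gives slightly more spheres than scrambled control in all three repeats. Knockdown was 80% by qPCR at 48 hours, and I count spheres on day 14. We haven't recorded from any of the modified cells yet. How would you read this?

I wouldn't conclude yet that Nav1.7 supports sphere formation. Clonal variation is my best bet, and the siRNA doesn't test sustained loss. In order, I'd consider these explanations.

1. The clones may be poor sphere formers anyway, since twofold differences between subclones are common. Compare fresh knockout pools made with two or three guides against a non-targeting pool.
2. The knockdown may be too brief or shallow. It usually fades within about a week in dividing cells, and channel protein can outlast the mRNA. Check expression on days 3, 7 and 14, and switch to CRISPRi if it recovers. The small increase could be an off-target effect, so try a second siRNA and control. It could also be rebound, since excitable cells can compensate for silencing and become overactive on release, though this is uncertain with slowly fading siRNA.
3. Complete, prolonged loss may differ from partial loss. I'd pursue this only if the pools reproduce the deficit, then confirm it by rescue.

Record first, comparing parental, knockout and siRNA cells at 72 to 96 hours, and again as expression returns to look for overshoot. If the parental cells have TTX-sensitive current, run spheres in 1 µM TTX throughout, replenished at feeds, with knockouts alongside. Fewer spheres only in the parental line would implicate conduction. No change would favour a clonal artefact or a non-conducting role, which the pools will separate. Include parental cells given TTX for 24 hours and washed before seeding, where extra spheres would support rebound.

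Seed equal numbers of viable single cells in about 1% methylcellulose and count blind, because altered clumping can masquerade as altered sphere formation.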